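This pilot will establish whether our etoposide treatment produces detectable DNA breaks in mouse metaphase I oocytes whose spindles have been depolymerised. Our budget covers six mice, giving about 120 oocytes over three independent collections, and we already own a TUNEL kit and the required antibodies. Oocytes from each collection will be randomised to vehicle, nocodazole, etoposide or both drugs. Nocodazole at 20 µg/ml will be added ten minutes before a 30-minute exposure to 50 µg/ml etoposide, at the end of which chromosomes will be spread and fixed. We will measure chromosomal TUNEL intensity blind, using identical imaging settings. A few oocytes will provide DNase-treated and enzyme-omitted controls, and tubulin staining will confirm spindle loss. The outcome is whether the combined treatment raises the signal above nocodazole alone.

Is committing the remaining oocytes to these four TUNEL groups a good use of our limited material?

Etoposide at 50 µg/ml is about 85 µM, a strong exposure, and its target, topoisomerase II, is abundant and active on metaphase chromosomes. Trapped cleavage complexes form within minutes and then tend towards a plateau set by the available enzyme and the rate of resealing. Thirty minutes should therefore be ample, and I would not spend scarce oocytes on higher doses or longer exposures. Fixing at the end of treatment also leaves little opportunity for repair or for apoptotic fragmentation to confuse the result.

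The same chemistry does make the last few minutes important. Many of these complexes reseal quickly once etoposide is removed, so zona removal and washing in drug-free medium could erase part of the signal before fixation. There is also some risk that bound enzyme shields the ends from labelling. However, it attaches to the 5′ ends, leaving the 3′ hydroxyls that TUNEL extends, and a detergent-containing spreading solution should help expose them. I am only moderately confident of a strong signal, but detectability is precisely what the pilot is meant to establish. A negative result would mean that this assay detects no increase, without proving that breaks are absent.

The other plausible sources of error are already covered. Tubulin staining will show whether the nocodazole treatment removed the spindle. Any effect of nocodazole on chromosome compaction or background labelling is shared by both sides of the main comparison. The DNase and enzyme-omitted controls will identify failed labelling and nonspecific fluorescence, while randomisation within collections and blind measurement protect against batch and observer effects.

Dropping the vehicle and etoposide-only groups would double the numbers in the main comparison, but would make a negative result much harder to use. Those groups distinguish a treatment that gives no signal under any condition from one that gives none specifically after spindle loss. After controls, about nine oocytes per group per collection remain, which should reveal a substantial increase that repeats across the three collections. A subtle one could be missed, but would be a poor basis for further experiments anyway.

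I consider this a good use of the material and recommend proceeding with all four groups. My one precaution is to keep each group's drugs in the handling solutions through zona removal, right up to spreading.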